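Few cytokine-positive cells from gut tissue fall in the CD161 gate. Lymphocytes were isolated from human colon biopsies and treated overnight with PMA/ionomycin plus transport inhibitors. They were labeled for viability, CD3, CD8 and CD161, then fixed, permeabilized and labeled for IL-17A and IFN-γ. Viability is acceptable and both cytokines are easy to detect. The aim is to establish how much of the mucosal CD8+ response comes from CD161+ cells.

T cells lose much of their surface CD161 during PMA/ionomycin treatment, apparently by taking it inside. A stain applied before fixation cannot reach that protein, so a nearly empty gate need not mean that CD161+ cells are rare or dead. The remedy is to repeat the assay with anti-CD161 moved into the cytokine mix.

1. Keep an unstimulated portion of each isolate and handle it identically.
2. Label with viability dye, followed by CD3 and CD8 antibodies.
3. Fix and permeabilize with a Foxp3/transcription factor kit, then apply Fc block.
4. Combine anti-CD161 clone DX12, anti-IL-17A and anti-IFN-γ in permeabilization buffer, and stain for 30 minutes at 4°C. DX12 can bind under these conditions. Test any substitute clone or kit first.
5. Give two washes in permeabilization buffer and run the samples.
6. Place gates with permeabilized fluorescence-minus-one controls, and confirm that an internal CD161-negative population stays negative.
7. Among CD8+ T cells, calculate CD161+ cytokine-positive events / all cytokine-positive events, separately for each cytokine. State that the figure covers both surface and intracellular CD161.

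Support for this fix is limited, so verify it in your tissue. Split stimulated and unstimulated isolates from a few donors between the old and new orders. For each order, work out retention, which is the CD161+ frequency with stimulation divided by the frequency without it. Expect a value nearer one with the new order. If both values are poor, look again at cell death and try a shorter incubation.

The unstimulated tubes should roughly match. Less signal with the new order points to a damaged epitope, while more points to background or protein already stored inside.

Recovery may be incomplete, and the stain cannot separate internalized CD161 from newly made protein held back by the inhibitors. To follow cells that were originally CD161+, sort them before treatment. Keep anti-IL-17A in the panel, as CD161 cannot stand in for it here.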